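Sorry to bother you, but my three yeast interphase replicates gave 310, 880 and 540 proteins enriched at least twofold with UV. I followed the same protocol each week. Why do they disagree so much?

Most likely, your no-UV background varies between weeks, and the twofold cutoff magnifies that. Control intensities are low or missing, so the ratios are noisy, and a modest shift can push hundreds of proteins across the line. Your replicates may agree much better than the counts suggest.

Plot the log intensities between weeks, separately for UV and no-UV samples, before normalization or imputation. If the UV samples agree but the controls don't, the cause is background or missing values. If known binders such as Pab1 and Npl3 drop in the UV sample from the 310 week, suspect crosslinking or lysis. If everything drops in both samples, check loading and instrument performance.

Then analyze all three together in limma, with week as a blocking factor and a 5% false discovery rate. Avoid normalizing UV and control samples to the same median, which erases real enrichment, and list proteins seen only with UV separately. You may not need another experiment to list candidates. Free protein carryover can also rise with UV, though, so confirm an RNase-dependent gel shift before calling any a new binder.

If you do repeat it, use three phase separations and consistent cell amounts to steady the background. If your strain allows SILAC, mix labeled UV and no-UV cells before lysis so they share that background. Harvest at the same OD, warm up the lamp, and irradiate at a fixed density and depth, because yeast shade each other. Keep bead beating constant and check RNA yield. Freezing the pellets lets you extract and run them all in one batch.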